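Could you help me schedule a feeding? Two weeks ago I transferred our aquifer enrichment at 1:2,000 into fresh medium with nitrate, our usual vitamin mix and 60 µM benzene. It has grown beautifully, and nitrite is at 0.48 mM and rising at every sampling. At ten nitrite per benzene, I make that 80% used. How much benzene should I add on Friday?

Hold the feed, because probably almost all your benzene is still there. After such a dilution, non-degraders can multiply and make this much nitrite first, apparently from the vitamins, although that source is unproven.

Before Friday, measure benzene by gas chromatography against an uninoculated bottle. Start benzene-free transfers too, since similar nitrite there would point to other donors. Keep plotting nitrite against nitrate consumed, and watch for the slope to drop below one, which is when degradation is likely to begin. Feed each bottle only once its measured benzene has fallen.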